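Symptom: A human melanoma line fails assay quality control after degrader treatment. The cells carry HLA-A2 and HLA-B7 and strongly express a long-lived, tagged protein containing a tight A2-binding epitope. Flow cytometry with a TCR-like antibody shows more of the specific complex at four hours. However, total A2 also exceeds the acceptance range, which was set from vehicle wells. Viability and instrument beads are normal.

Likely cause: The acceptance rule may be rejecting a real response. Class I molecules need suitable peptides to exit the endoplasmic reticulum efficiently and stay stable. If peptides are limiting, abruptly degrading a large antigen store can put extra A2 on the surface.

Check: Treat expressing and parental cells with degrader or vehicle. Stain for the complex, A2 and B7, after confirming that B7 does not bind the epitope. Use allotype-specific antibodies, since a pan-HLA stain pools the signals you need to compare.

If only A2 rises, and only in expressing cells, increased peptide supply is supported. If parental cells respond, the drug has an antigen-independent effect. If both allotypes rise only in expressing cells, consider additional epitopes or consequences of losing the target.

Remedy: Replace the flat-A2 requirement with these controls. Subtract stained parental fluorescence from the complex signal, and report A2 separately. Dividing by A2 would cancel part of the induction. The expectation rests on limited mouse cell evidence, so establish whether, and how much, A2 rises in your line.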